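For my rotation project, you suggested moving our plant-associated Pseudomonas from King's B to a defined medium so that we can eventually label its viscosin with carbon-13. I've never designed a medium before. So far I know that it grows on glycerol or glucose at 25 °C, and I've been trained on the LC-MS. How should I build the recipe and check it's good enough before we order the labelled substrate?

Start from M9 with glucose as the only carbon source, since uniformly labelled glucose is usually cheaper than labelled glycerol.

1. Per litre, autoclave 6.8 g anhydrous disodium phosphate, 3 g monopotassium phosphate, 1 g ammonium chloride and 0.5 g sodium chloride, at pH 7.
2. From separate sterile stocks, add magnesium sulfate to 2 mM, calcium chloride to 0.1 mM, ferric chloride to 20 µM, trace metals and glucose to 4 g/L. Omit citrate, yeast extract and amino acids, which dilute the label.
3. Passage twice in this medium, then grow triplicates, 20 mL per 125 mL flask, at 25 °C and 200 rpm. Run a glycerol version and King's B alongside.
4. Measure OD, pH and viscosin at 24, 48 and 72 hours. Extract whole culture, because viscosin can stick to cells, and follow the protonated ion near m/z 1126.7.

The medium is good enough when two independent runs at your intended scale give a few times the viscosin your analysis needs, even if King's B gives more. If glucose acidifies the culture, increase the buffer. If yield stays low, try 10 g/L carbon source, or choose glycerol if its yield justifies the price.

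Order enough for a small pilot first, grow the preculture on label too, and expect fully labelled viscosin to be 54 mass units heavier.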